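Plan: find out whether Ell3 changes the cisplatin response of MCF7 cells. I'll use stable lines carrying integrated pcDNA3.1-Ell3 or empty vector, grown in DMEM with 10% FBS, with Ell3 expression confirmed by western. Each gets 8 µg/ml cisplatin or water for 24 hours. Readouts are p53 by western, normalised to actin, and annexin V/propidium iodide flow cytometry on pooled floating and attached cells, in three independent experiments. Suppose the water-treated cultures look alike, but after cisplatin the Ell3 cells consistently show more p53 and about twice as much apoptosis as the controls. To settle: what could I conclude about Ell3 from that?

I picture myself as one of these MCF7 cells. Cisplatin seeps in, adducts accumulate on my DNA over hours, and my wild-type p53 stabilises. At 24 hours I am still responding, and if I have detached, I am collected anyway.

Could I die unnoticed because I lack caspase-3? That can slow my apoptosis, but I retain caspase-7 and can expose phosphatidylserine, and my control neighbours share the deficiency. Could harvesting damage my membrane enough to admit annexin during the wait for the cytometer? To explain a doubling, handling would have to selectively injure Ell3 cells, and the matching water-treated cultures argue against that. It would hardly explain my extra p53 either.

My ancestry matters more. If I descend from a single selected clone, I could have inherited sensitivity unrelated to Ell3. That is much less likely in a pooled line, and a second independent line would settle it.

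I would conclude that Ell3 overexpression increases cisplatin-induced p53 accumulation and roughly doubles apoptosis in these MCF7 lines at this dose and time. I could not yet say that p53 causes the extra death, which needs p53 knockdown, or that endogenous Ell3 has the same role.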